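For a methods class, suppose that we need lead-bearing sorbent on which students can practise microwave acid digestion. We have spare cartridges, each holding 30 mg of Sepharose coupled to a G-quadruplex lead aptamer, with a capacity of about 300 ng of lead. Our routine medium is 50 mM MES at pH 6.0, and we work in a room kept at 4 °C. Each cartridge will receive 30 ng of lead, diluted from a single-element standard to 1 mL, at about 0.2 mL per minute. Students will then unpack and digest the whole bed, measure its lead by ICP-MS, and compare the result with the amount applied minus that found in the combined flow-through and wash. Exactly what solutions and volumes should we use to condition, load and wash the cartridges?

I need a bed holding a known amount of lead, so capture need only be substantial. The load is 30/300, or 10% of capacity, and whatever escapes will be measured.

My first thought is to add potassium to fold the quadruplex. But lead itself induces folding, and potassium can compete for the same channel, so I would leave it out. MES barely complexes lead, and pH 6.0 keeps hydrolysis slight.

Could the cold slow binding? Loading takes 1 mL divided by 0.2 mL per minute, or five minutes, and contact with this small bed is much shorter. Some breakthrough is possible, but the subtraction accounts for it. Likewise, unbound lead left in the pores counts as retained on both sides of the comparison.

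The load also differs from plain buffer in carrying the standard's nitric acid. If I use 30 µL of a 1 µg/mL intermediate in 10 mM acid, the final acid is 10 × 30/1,000 = 0.3 mM, which 50 mM MES easily absorbs.

What could make the two estimates disagree? Lead in the resin or digestion acid would appear only in the digest, and the bed could collect lead from the conditioning buffer. A buffer blank could therefore look clean while the beds read high.

I would use 50 mM MES, adjusted to pH 6.0 with high-purity NaOH, throughout, at 4 °C and about 0.2 mL per minute. Condition with 2 mL and discard the effluent. Load 30 µL of that intermediate freshly mixed with 970 µL of buffer. Wash with 1 mL of buffer, rinsed through the loading tube, then expel the remaining liquid with air. Pool the flow-through and wash, weigh them, and acidify to about 2% nitric acid. Do not elute.

I am fairly confident that most lead will remain bound, and more confident that the balance will close. My one precaution is to digest a cartridge given only buffer and correct for its lead.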